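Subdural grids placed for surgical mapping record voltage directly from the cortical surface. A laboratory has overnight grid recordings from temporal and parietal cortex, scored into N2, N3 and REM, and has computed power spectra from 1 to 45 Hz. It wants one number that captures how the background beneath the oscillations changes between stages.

Field potentials largely reflect summed synaptic currents. Randomly timed currents decaying with time constant τ produce power proportional to 1/(1 + (2πfτ)²), which is flat at low frequencies and then falls. Freeing the rate of fall gives

log10 P = b − log10(k + f^χ),

with a bend at the knee frequency fk = k^(1/χ). Differentiating against log10 f gives

local slope = −χ/(1 + (fk/f)^χ).

A straight-line fit averages these local slopes, which run from zero to −χ. Lowering fk therefore steepens the line without any change in χ.

Algebra cannot say which parameter sleep moves. Intracranially, expect it to be the knee, which lies much lower in N3. The exponent χ stays nearly level across N2, N3 and REM, even though broadband lines are steepest in N3 and 30–45 Hz lines often in REM.

So fit this curve, plus oscillatory peaks, to each spectrum and compare fk, flagging values outside 1–45 Hz. Because support for a level χ is still exploratory, test it against an equivalence margin chosen beforehand.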